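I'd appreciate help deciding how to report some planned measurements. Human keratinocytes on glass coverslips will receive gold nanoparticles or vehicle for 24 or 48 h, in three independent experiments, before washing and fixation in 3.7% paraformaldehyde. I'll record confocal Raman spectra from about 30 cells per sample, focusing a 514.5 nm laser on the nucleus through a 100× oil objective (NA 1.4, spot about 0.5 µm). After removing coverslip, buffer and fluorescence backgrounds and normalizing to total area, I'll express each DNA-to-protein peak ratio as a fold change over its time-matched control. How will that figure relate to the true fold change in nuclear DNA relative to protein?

Area normalization divides both peaks by the same number, so it drops out of their ratio. Scattering strengths and instrument response are multiplicative and cancel against the control. Additive signals need more care, because they do not cancel even when identical in both groups.

Membrane lipid above and below the nucleus is one such signal, overlapping the protein bands near 1450 and 1660 cm⁻¹. However, this confocal arrangement samples roughly 1–2 µm of depth within a nucleus a few micrometres thick, while the membranes are only nanometres thick and largely out of focus. Even if lipid supplied 10% of the protein peak, a true 20% protein increase would read as 18%. Using phenylalanine near 1003 cm⁻¹ largely avoids the overlap.

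RNA similarly contributes to the DNA bands near 785 and 1095 cm⁻¹. If a constant RNA signal made up roughly a fifth of the peak, a true fold change of 0.70 would read as 0.76. That is modest compression with the direction preserved, and consistently avoiding nucleoli reduces it.

Gold is present only in treated cells, so any enhancement or heating would not cancel either. However, endocytosed particles generally remain in cytoplasmic vesicles, enhancement extends only nanometres, and gold enhances poorly at 514.5 nm. It does absorb there, but an occasional cluster in the beam should give a conspicuously abnormal spectrum that can be excluded, rather than a general shift.

The measured figure should therefore approximate the true fold change in the sampled nuclear volume, perhaps pulled slightly towards 1. It can be reported as the fold change in nuclear DNA-to-protein Raman intensity ratio, naming the bands and noting the RNA contribution. It does not give total DNA per nucleus or show which of the two components changed.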